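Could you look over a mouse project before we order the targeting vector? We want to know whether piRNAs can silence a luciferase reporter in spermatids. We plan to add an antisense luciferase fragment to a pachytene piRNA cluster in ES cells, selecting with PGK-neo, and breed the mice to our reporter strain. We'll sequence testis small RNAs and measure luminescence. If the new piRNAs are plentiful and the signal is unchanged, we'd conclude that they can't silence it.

A cluster insertion can overexpress its small RNAs while its marker hides the phenotype. This happens in Drosophila, where Responder repeats in cluster 38C1 weaken SD-Mad drive once 3xP3-DsRed is excised, but leave it unchanged while the cassette is present. It is an open question whether PGK-neo does this in a mouse cluster, so I would start with removal and build in the comparison.

1. Put loxP sites in the same orientation on either side of PGK-neo, leaving the luciferase fragment outside them.

2. Breed carriers to a germline Cre deleter, then breed Cre away. Use PCR to establish that neo is absent and the fragment is still there.

3. Keep two or three independently excised lines, the neo-bearing line and a parental chromosome taken through the same Cre breeding. Match their backgrounds so that strain differences don't pass for silencing.

4. Make an empty, neo-free insertion at the same position. The fly insertion costs its host cluster about a fifth of its output, and you need to separate any such disturbance from targeting.

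5. Measure luminescence and small RNAs in age-matched testes of the actual reporter genotypes. Don't discard a line for modest expression, since a rise of under twofold is enough in the fly case.

6. Compare excised lines with the empty insertion to measure silencing, and with the marked line to detect masking. If marked and excised mice agree, either will do for this assay.

7. Should you seek support from a mutant thought to boost the piRNAs, first verify the boost by replicated small RNA sequencing in that genotype's testes. Kipferl loss in flies shows why: satellite piRNAs rise in ovaries, but show no consistent rise in testes despite higher Responder transcript levels.

Order the vector with removable neo. If the excised mice still show full luminescence, report no silencing of that reporter at the dose achieved.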